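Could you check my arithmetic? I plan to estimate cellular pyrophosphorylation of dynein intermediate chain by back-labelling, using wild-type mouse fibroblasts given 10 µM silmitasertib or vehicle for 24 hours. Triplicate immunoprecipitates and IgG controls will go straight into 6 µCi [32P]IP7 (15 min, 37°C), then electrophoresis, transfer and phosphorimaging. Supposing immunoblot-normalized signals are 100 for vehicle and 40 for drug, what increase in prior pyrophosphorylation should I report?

I start from what back-labelling measures, which is the sites still able to accept phosphate from IP7. The usual logic is that sites pyrophosphorylated in the cell are unavailable, so less label means more prior modification. That requires an unchanged pool of phosphorylated sites, because IP7 transfers its beta-phosphate only onto an existing phosphoserine.

Here I run into a problem. Those priming phosphates are typically added by CK2, and silmitasertib inhibits CK2. An unprimed serine gives no signal, just like a pyrophosphorylated one. Losing 60% of the available phosphoserine would explain the entire result, which is plausible after 24 hours at 10 µM. Immunoblot normalization corrects only for protein amount, and nothing in the protocol restores priming.

I would report a 60% decrease in back-labelling, with no inferred increase in pyrophosphorylation, whether 60% or 2.5-fold. Cellular pyrophosphorylation more likely fell. To investigate, I would split each immunoprecipitate, treat half with CK2 and unlabelled ATP, wash, and then label both halves. Recovery of the drug sample to or above the similarly treated vehicle would indicate lost priming. Only a deficit persisting after complete priming would support greater prior pyrophosphorylation.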